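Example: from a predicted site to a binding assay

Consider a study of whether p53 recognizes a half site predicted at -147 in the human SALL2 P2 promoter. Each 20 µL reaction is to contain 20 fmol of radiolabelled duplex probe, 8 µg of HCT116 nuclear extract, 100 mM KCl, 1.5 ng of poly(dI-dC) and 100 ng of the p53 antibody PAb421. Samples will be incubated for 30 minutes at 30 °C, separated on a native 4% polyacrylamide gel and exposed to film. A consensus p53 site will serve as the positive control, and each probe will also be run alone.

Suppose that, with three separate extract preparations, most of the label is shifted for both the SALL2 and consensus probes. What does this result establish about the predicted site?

A reproducible shift resembling the positive control suggests that p53 recognizes the site. However, nuclear extract is full of proteins that bind any DNA, and 8 µg normally needs roughly 1 µg of poly(dI-dC) to absorb them. At 1.5 ng, the competitor is several hundredfold too scarce, so almost any duplex could shift, with every preparation. Probe-only lanes cannot reveal this, and including PAb421 in every binding reaction leaves no comparison to identify a supershift.

The assay needs repeating with 1 to 2 µg of competitor, a site-mutated probe, unlabelled wild-type and mutant competitors, and lanes without antibody. As designed, it establishes only that something in the extract binds DNA.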